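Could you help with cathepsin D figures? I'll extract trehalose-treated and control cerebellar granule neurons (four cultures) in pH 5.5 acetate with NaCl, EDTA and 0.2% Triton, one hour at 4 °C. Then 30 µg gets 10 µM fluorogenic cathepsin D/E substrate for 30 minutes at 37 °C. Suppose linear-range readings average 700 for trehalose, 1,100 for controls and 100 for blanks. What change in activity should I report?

The blank contributes to both readings, so it has to come off before you compare them. That leaves 600 for trehalose and 1,000 for controls, a ratio of 0.60. Dividing the raw readings would give a 36% decrease and understate the effect. With equal protein, equal incubation times and linear readings, the corrected ratio measures relative activity.

The substrate is also cleaved by cathepsin E, so it is worth asking which enzyme you are measuring. Cathepsin E would have to supply at least 40% of the control signal, and disappear completely, to explain the difference by itself. Cathepsin D is by far the dominant of the two in neurons, while cathepsin E is mainly associated with immune cells, including microglia. That makes a large contribution unlikely in ordinary granule neuron cultures. A pepstatin A well would confirm aspartic protease activity, although it inhibits both enzymes.

Cathepsin D also works best below pH 5.5, so if the reaction stays at the extraction pH, the absolute rates will be lower than at about pH 4. That applies to both groups, however, and your signals are well above the blank. The Triton opens the lysosomes and the buffer sets a common pH, so the comparison reflects extractable enzyme activity rather than conditions inside intact lysosomes.

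I would report that trehalose reduced cathepsin D activity by 40%, to 60% of control, calculated as (700 − 100)/(1,100 − 100). Label it as blank-subtracted activity per unit of extracted protein, name the D/E substrate and reaction pH in the legend, and plot the four cultures individually. The measurement alone doesn't say whether the decrease comes from less enzyme or less maturation to the active form.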